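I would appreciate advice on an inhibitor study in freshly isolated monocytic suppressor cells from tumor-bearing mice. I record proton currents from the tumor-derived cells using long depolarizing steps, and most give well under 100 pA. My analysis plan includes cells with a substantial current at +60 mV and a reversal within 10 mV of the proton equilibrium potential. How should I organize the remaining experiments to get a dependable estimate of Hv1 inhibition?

Replace those two inclusion rules with a reversible response to bath pH. Genuine currents in these cells are small at moderate voltages, and leak shifts their apparent reversal toward zero, so you would probably exclude many valid recordings.

To get a measurable signal, start with pH 6.2 inside and 7.4 outside. Hold at −80 mV and apply a two-second ramp spanning −60 to +150 mV every 10–15 seconds. Correct each ramp separately by subtracting I = aV + b, fitted where it is linear and subthreshold, at −60 to −30 mV. Take the value near +145 mV.

Include stable cells whose signal exceeds correction error, declines through bath pH 6.4, 6.2 and 5.7, and returns. These criteria are reasoned suggestions, so derive numerical limits from your own noise and drift.

At pH 7.4, express the inhibitor plateau as a fraction of baseline, with vehicle followed equally long. Close with 200 µM ClGBI, expecting roughly a quarter to remain. Ramps cannot separate block from slowed gating, so collect steps too whenever a cell allows.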